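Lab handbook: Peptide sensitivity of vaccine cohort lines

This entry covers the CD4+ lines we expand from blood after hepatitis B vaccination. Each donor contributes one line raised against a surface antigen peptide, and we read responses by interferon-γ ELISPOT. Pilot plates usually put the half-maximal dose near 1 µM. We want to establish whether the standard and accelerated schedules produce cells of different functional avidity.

The customary comparison of fitted EC50s can overlook a sensitive minority of clones, because these add a low-dose tail while hardly moving the midpoint.

1. Test lines at their first doubling and confirm similar specific-cell frequencies, so that culture differences do not mimic avidity.
2. Use 10,000, 3,000, 1,000, 300, 100, 30, 10, 1, 0.1 and 0.01 nM. Never drop the bottom doses, because they reveal the tail.
3. Seed duplicates of about 30,000 cells, plus several peptide-free wells, to detect a few percent of maximum.
4. Take as the primary result the lowest dose in an unbroken run with raw counts at least double background. Require about five surplus spots to guard against noise.
5. Compare schedules by Mann–Whitney test, which lets lines positive at 0.01 nM share a rank. List EC50 as secondary.
6. Compare backgrounds and confirm tails on curves scaled to their maxima, because a larger response lowers the result without any avidity change.
7. Repeat a subset, adding tetramer titration where available, because the evidence behind this procedure is sparse.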